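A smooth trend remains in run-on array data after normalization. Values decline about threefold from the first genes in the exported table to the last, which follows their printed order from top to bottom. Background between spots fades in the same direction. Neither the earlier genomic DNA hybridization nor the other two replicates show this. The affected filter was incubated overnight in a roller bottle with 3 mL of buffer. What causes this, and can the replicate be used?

The likeliest cause is uneven probe coverage, with 3 mL pooling toward one end of a slightly tilted bottle. The matching background fade points to hybridization, and the even genomic DNA signal rules out printing. You can probably rescue the replicate.

- Subtract local background, then plot each spot's log ratio to the mean of the good replicates by filter position.
- Fit a two-dimensional loess surface, subtract it and renormalize, since global scaling cannot remove a gradient.
- Keep the replicate if it then agrees with the others about as well as they agree with each other, masking spots near background.

If much of the faint end is lost, use the two good replicates or repeat it. Next time, level the bottle, avoid filter overlap and use 5 to 10 mL.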